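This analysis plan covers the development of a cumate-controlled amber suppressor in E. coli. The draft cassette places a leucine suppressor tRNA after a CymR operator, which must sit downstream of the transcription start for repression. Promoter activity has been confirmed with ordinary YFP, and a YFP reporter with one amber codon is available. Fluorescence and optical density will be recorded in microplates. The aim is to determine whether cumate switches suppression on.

The primary comparison will be between the draft cassette and a self-cleaving version. Testing the draft alone could mislead, because operator RNA on the tRNA's 5′ end can eliminate activity even when the promoter responds normally. Removal by RNase P will not be assumed.

The second cassette will contain the operator, a hammerhead ribozyme, the mature tRNA, a processable trailer, and a terminator. The ribozyme's 5′ arm will complement the opening bases of the tRNA. Sequencing must confirm that no nucleotide separates the cleavage site from the tRNA.

Both cassettes and a catalytically dead version will be assayed with and without cumate. A constitutive suppressor will verify the reporter, and reporter-free cells will define background. We will report fluorescence per optical density in each condition, together with the ratio of induced to uninduced signal.

If the draft stays near background and only the active ribozyme restores induction, we will conclude that activity depends on cleaving off the extension. This would not explain why host processing was insufficient. The draft may also work, since the generality of this failure is unknown. Native leaders remain untested and will not be treated as an equivalent remedy.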